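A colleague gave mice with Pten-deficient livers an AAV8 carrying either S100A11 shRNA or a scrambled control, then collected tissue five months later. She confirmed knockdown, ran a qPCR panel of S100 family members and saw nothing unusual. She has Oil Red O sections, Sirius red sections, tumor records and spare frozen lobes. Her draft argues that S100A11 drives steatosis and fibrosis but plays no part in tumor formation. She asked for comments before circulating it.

**Review**

The draft most needs an S100A10 blot from those frozen lobes. Prolonged S100A11 knockdown in liver can partly deplete S100A10 protein while sparing its transcript, so the panel cannot establish specificity. A few days of siRNA in hepatocytes would miss the loss too.

All three claims depend on this. Losing S100A10 reduces fibrosis, which could account for some of her benefit. It also promotes tumors in fatty liver, which could cancel protection from S100A11 loss. Laboratories report opposite effects on steatosis, so that benefit could be inflated or masked.

I recommend these steps.

1. Measure S100A11 and S100A10 by western blot and RT-qPCR in the same treated and control livers, with antibodies that distinguish the paralogs. Aim for seven or eight mice per group.
2. Normalize each value to its loading control or reference genes, then divide by the control mean. Low S100A10 protein with preserved mRNA suggests post-transcriptional loss. If both are low, suspect cross-targeting or transcriptional regulation.
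3. Cover both the endpoint and an early point, around one month, because knockdown can fade substantially. Unchanged fat in the early group would not mean failure.
4. If S100A10 is down, add an S100A10-only knockdown group, ideally depleted to the same degree, and report which way steatosis moves. Do not subtract its effect, since the contributions need not add.
5. Test attribution by restoring S100A10 to control levels during S100A11 knockdown, and try a second shRNA.
6. Score tumor number and volume separately, since one can change without the other.

Until S100A10 is shown to be preserved or restored, she should attribute outcomes to the knockdown treatment and state the three possible biases. The claim that S100A11 plays no part in tumor formation should go. Evidence for the secondary loss is narrow and masking remains a hypothesis, so her own animals must show whether either applies.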